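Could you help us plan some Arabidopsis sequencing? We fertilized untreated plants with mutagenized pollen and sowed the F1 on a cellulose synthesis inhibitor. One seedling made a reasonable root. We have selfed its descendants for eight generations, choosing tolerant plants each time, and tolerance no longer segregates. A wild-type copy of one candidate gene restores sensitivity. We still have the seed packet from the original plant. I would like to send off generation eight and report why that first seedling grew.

Send material from the original packet first. Your seedling may have had one defective copy of each of two cooperating genes, although each mutation alone is recessive. If one gives tolerance when homozygous, your selection would fix it. A partner that is lethal or sterile when homozygous could then vanish, leaving exactly the stable, rescuable line you describe. Without selection or linkage, carriers make up 2/(2^n + 1) of fertile plants after n selfings, or under 1% after eight.

1. Sequence a large pool of seedlings from that packet alongside the parents. Use generation eight only for comparison.

2. Retain heterozygous coding and splice variants, including those in essential genes. An embryo-lethal allele should supply only about a third of the reads.

3. Map to shorten the list, and recreate the leading allele. If one copy reproduces the original root growth, stop searching.

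4. Otherwise, compare many double heterozygotes with each single heterozygote at the original concentration. Maintain lethal alleles through genotyped carriers.

This reasoning rests on limited evidence from worms, so your crosses must establish whether it applies.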